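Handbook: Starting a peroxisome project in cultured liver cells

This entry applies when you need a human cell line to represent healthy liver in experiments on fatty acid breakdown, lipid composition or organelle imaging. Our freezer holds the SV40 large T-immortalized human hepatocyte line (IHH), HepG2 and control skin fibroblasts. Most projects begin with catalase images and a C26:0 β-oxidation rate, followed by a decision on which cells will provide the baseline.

1. Assume IHH cells lack PEX7, the receptor for peroxisomal targeting signal 2 (PTS2). Their PTS2 enzymes remain cytosolic, leaving phytanic acid α-oxidation and plasmalogens markedly deficient. Catalase enters by the PTS1 route and β-oxidation is preserved, so both checks falsely reassure.

2. Stain thiolase and catalase, with HepG2 alongside, to test each route separately. Diffuse thiolase with punctate catalase indicates selective PTS2 failure. If both are diffuse, suspect a general import defect.

3. Immunoblot thiolase and alkyl-DHAP synthase. Cleavage occurs inside peroxisomes, so seeing only the larger precursors indicates failed entry.

4. Choose HepG2 or control fibroblasts for α-oxidation and PTS2 imaging, because both import these proteins.

5. Choose control fibroblasts for ether lipid work, because HepG2 can be very low in plasmalogens. To qualify a HepG2 stock, measure its ratio of C16:0 dimethylacetal to C16:0 methyl ester against fibroblasts in the same assay.

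6. Record your stock's results. The IHH evidence rests on one stock and does not extend to independently immortalized hepatocytes.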